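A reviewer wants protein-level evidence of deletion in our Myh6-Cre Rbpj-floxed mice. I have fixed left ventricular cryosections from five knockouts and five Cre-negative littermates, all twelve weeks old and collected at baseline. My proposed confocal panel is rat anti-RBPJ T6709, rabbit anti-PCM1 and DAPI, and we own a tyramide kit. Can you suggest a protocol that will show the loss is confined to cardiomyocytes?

Replace T6709 with a total-RBPJ antibody such as Cell Signaling's D10A4, which may be listed under RBPSUH. T6709 behaves as a readout of Notch activation in sections. Your baseline controls have RBPJ but would probably look as dark as the knockouts, and you should not expect tyramide to solve that.

Since D10A4 is a rabbit monoclonal, exchange PCM1 for mouse anti-α-actinin, and add wheat germ agglutinin alongside DAPI.

Run a pilot on both genotypes, with and without antigen retrieval. Include a T6709 slide to check the difference yourself, because findings differ among groups and the evidence comes largely from chromogenic staining. Block in 5% BSA, leave the primaries on overnight at 4°C, and give fluorescent secondaries one hour at room temperature. Try D10A4 at 1:300 first, diluting toward 1:2,000 if you amplify.

Take forward whichever condition separates the genotypes most cleanly. For cardiomyocyte nuclei, report 1 − (fraction stained in knockouts ÷ fraction stained in littermates). Show the reviewer fields that include neighboring non-myocytes, which should keep their signal if deletion is confined to cardiomyocytes.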